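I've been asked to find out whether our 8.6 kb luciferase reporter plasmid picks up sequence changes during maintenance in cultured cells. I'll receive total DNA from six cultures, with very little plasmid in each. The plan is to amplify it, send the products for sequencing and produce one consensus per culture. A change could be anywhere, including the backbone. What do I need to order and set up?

Most people would start with back-to-back primers pointing outward. That would get me most of the reporter, but any bases between the primers would be absent, and the binding sites would just report my oligos. Since a change could be anywhere, I want a product that overlaps itself.

An inward pair can provide one. My instinct says I'd get only a tiny amplicon, but with PrimeSTAR GXL on 8–11 kb circles, a pair spanning about 130 bp also yields the entire circle with that span repeated. Nobody knows why the small product doesn't take over. Sub-picogram plasmid in cellular DNA is sufficient, which suits these samples.

So I'll pick non-overlapping sites in a unique part of the luciferase gene, with the 5′ ends about 130 bp apart, and order an outward pair as well. Both pairs go onto a dilution series of one extract first.

My 10 µL mix will be 1× GXL buffer, 200 µM dNTPs, 0.25 µM of each primer, 0.25 U enzyme and 2–4 ng DNA. The program is 98°C for 30 seconds, followed by 30 rounds of 98°C for 10 seconds, 60°C for 15 seconds and 68°C for 2 minutes. I expect two bands. I'll recover the large one from a 0.7% agarose gel, sequence it, assemble de novo and merge the contigs into a circle.

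I must be careful about two claims. The band won't prove that the reporter is still a free circle, since integrated tandem copies give it too. Also, the internal copies of the primer sites aren't known to preserve mismatching variants. I'll try trimming primers off the read ends and check those sites independently.

If the pilot gives no long band at all, I'll check the DNA and try extending longer. If only the outward pair works, I'll use it with a separate short PCR across its sites and gap. If the inward pair gives about 8.7 kb, all six cultures get that pair.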